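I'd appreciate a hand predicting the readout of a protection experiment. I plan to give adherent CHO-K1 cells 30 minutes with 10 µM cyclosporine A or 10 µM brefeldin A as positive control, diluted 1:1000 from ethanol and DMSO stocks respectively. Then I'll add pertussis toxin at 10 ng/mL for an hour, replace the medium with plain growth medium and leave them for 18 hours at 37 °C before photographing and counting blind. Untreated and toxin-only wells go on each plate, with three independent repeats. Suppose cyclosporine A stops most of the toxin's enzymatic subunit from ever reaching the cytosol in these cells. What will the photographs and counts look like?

Pertussis toxin makes CHO cells grow in tight clumps, so clustering is your main readout. One concern is that the subunit is catalytic, and a small leak has 18 hours to modify Gi. At a heavily saturating dose, that could hide protection altogether. Your one-hour pulse loads much less toxin than overnight exposure would, so I think some residual clustering is likelier than complete masking, although the margin depends on how much “most” is.

Washout is the other concern, because internalised toxin could resume its journey once the inhibitor is gone. Your supposition excludes that for cyclosporine A, but brefeldin A is readily reversible and may protect incompletely. Solvent at 0.1% for 90 minutes should matter little.

I expect untreated wells to show spread, evenly distributed cells, and toxin-only wells to show compact clusters with gaps between them. Cyclosporine A wells should look closer to untreated, with fewer and smaller clusters, and brefeldin A should shift in the same direction. The fraction of clustered cells should be highest with toxin alone and clearly lower with cyclosporine A, though probably above baseline. If you count distinguishable cells per field, expect toxin to lower the number and cyclosporine A to partly restore it, reflecting crowding or growth more than death.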